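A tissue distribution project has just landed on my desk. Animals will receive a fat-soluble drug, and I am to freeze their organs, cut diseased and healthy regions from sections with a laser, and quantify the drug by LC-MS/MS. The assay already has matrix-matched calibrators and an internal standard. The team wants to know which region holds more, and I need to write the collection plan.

I must reserve tissue for ordinary homogenization from every animal, time point and hand-dissectable tissue type. Laser-cut samples can under-read unequally across tissues, even reversing their order, and standards added at extraction miss earlier losses and incomplete release. For each tissue, I will calculate recovery as laser-cut concentration over homogenate concentration, using the geometric mean across animals. Then I will divide by that recovery before comparing regions, keeping its confidence interval in the calculation. Without such a reference, I could establish only that the drug is present.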